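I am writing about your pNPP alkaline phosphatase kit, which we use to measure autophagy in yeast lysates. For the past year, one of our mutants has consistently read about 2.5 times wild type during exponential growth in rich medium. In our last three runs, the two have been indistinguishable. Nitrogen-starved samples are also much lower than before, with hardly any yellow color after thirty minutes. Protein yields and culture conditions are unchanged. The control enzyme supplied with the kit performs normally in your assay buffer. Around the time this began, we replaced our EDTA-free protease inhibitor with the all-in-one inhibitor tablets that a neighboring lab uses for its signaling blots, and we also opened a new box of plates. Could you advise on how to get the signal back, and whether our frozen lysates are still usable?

The new tablets are the most likely cause. All-in-one tablets for signaling work usually contain phosphatase inhibitors, and some include EDTA, which removes the magnesium and zinc that Pho8 needs. That would suppress both your mutant and starved samples, while the control enzyme in clean buffer would work normally.

To confirm this and restore the signal:

- Assay the control enzyme in lysis buffer with and without the new tablet, at the concentration your samples contribute. Use the new plates for both, so that a normal tablet-free reaction also clears the plates.
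- Prepare fresh lysates with your original EDTA-free inhibitor or 1 mM PMSF.
- Check recovery with growing and nitrogen-starved wild type, plus an atg1Δ control if available.

Your frozen lysates may be recoverable, since much of this inhibition is reversible. Pass one starved aliquot through a desalting spin column into tablet-free buffer containing about 10 mM magnesium sulfate and 10 µM zinc sulfate. Avoid phosphate buffers, which also inhibit the enzyme. Remeasure protein and compare specific activity with a freshly prepared starved lysate.

Recovery may be incomplete, so use fresh lysates or frozen cell pellets for final measurements, and repeat the last three runs. The affected lysates remain suitable for western blots, and those made before the switch should be usable if stored at −80 °C without repeated thawing.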